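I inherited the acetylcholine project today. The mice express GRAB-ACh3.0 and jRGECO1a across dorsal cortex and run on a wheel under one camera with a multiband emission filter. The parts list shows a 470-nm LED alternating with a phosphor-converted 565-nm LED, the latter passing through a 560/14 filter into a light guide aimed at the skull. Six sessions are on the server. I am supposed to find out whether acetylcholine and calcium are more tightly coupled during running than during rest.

That 560/14 is the only filter between a phosphor LED and the brain. Such LEDs have a second peak around 425 nm, where the bandpass may no longer block, and I have no dichroic to catch it. Any violet getting through would put GRAB fluorescence, with its hemodynamic fluctuations, into my calcium movie. Running changes blood volume, so this could masquerade as tighter coupling.

I cannot guess the size, especially as many sensors respond weakly to ligand under violet light. I'll mount a 450-nm longpass in the 565-nm path and image a GRAB-only mouse with and without it. If the counts fall further than ordinary filter loss explains, those six sessions must be recorded again.

My first instinct was simply to subtract red from green, but that assumes the red frames are pure. Once they are, I'll get C from the blank-subtracted slope of F470 against F565 for purified jRGECO1a at our settings. If the contribution matters, I'll apply F470 − C × F565, then calculate ΔF/F and compare running with rest.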